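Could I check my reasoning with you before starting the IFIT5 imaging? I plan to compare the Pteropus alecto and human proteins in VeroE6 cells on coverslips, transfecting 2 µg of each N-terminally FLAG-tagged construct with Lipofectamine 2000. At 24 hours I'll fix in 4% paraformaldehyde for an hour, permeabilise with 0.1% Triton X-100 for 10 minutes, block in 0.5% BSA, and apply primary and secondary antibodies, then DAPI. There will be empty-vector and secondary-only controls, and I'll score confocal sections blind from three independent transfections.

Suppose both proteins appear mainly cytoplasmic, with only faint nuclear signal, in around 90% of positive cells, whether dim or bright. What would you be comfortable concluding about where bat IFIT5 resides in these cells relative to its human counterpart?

Let's follow an IFIT5 molecule from the moment it is made. It folds in the cytoplasm of a monkey cell, carrying a small FLAG tag, and accumulates over the next several hours. At roughly 56 kDa it should enter the nucleus only slowly without an import signal, and binding RNA would hold it back further. We might worry that overexpression fills its normal binding sites, leaving a cytoplasmic surplus that hides its true home. But then we would expect the pattern to shift between dim and bright cells, and it doesn't. Even dim cells may exceed native levels, but nothing here suggests that abundance is setting the distribution.

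Meanwhile, the cell has taken up lipid and foreign DNA, so could we be seeing a stress response? VeroE6 cells cannot make type I interferon, which removes one major source of change. Some heavily loaded cells may round up or form granules, but that is unlikely to produce the same pattern in 90% of positive cells across the brightness range.

Then the fixative arrives. Our molecule is progressively crosslinked to its neighbours, and after an hour it should be well anchored before it meets Triton. Could that long fixation hide a nuclear pool? To reverse our reading, it would have to mask most nuclear FLAG while sparing cytoplasmic FLAG. Ten minutes in 0.1% Triton normally gives antibodies access to the nucleus, so some general dimming is much more likely than such selective loss.

We can comfortably conclude that FLAG-tagged bat IFIT5 is predominantly cytoplasmic in VeroE6 cells at 24 hours, like its human counterpart, across the expression range observed. The faint nuclear signal needn't imply a nuclear role, and the shared distribution doesn't establish identical organelle associations or function. For the comparison you are asking about, the plan and the reasoning hold.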